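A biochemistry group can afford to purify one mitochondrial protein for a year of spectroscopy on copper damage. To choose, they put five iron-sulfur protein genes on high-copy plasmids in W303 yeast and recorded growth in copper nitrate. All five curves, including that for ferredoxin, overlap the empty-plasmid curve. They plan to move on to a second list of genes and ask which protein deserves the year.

Crossing off all five could discard the very protein they need. Ferredoxin is a copper target, yet making more of it gives no detectable protection in W303.

**1. Why can't these curves settle the choice?**

Extra protein helps only if its activity limits growth, and healthy mitochondria may have plenty in reserve. Ferredoxin does protect BY4741, whose respiratory regulator Hap1 is defective, and supplying working HAP1 suppresses that protection. The defect should stay mild, since losing methionine sulfoxide reductases erases the benefit and losing SOD2 reverses it. Evidence for this host effect covers just one protein and one metal, so the group should keep both backgrounds for comparison.

**2. How should they rebuild the shortlist?**

They should express each gene from pCM190 in BY4741, without doxycycline, in supplemented yeast nitrogen base with 2% glucose. Next, they titrate copper nitrate on empty-vector cells, trying 0.6–1.1 mM, until growth is clearly slowed but continues. They dilute exponential cultures to OD600 0.1 and follow them at 30°C, with and without copper, in at least three independent experiments. Growth rate is ln(2)/doubling time. Each gain over empty vector should also be divided by the fold overexpression from qRT-PCR, because one promoter does not express all genes equally.

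If they must keep W303, they should test partial loss-of-function alleles at a dose the wild type barely notices. Weakened ferredoxin sensitizes even that strain.

**3. What justifies committing the year?**

They need direct evidence of damage, because neighbors such as Isu1 can improve growth without being targets. They should preload cells with iron-55, remove the label, incubate with or without copper, and count label in the immunoprecipitated candidate, checking protein recovery. They should choose a protein that loses iron and whose overexpression restores a downstream function, such as Rli1-dependent ribosomal subunit export. Retesting with HAP1 restored measures background dependence, but lost protection there does not disqualify it.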